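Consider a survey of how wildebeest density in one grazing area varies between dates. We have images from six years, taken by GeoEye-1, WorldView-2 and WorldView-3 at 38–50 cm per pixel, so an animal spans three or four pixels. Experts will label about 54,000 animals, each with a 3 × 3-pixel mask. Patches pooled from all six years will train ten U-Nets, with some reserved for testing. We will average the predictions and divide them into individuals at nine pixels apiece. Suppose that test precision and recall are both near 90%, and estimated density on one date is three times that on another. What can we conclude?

Suppose the threefold difference proved false. What could I have missed with precision and recall both near 90%? Those figures are pooled, so I'd look first for one date on which haze, sun angle, background or a coarser sensor made detection much worse.

The estimated count is the true count multiplied by recall and divided by precision. To manufacture a factor of three from equal densities, recall would have to fall from 90% to about 30% on the low date, or precision would have to fall similarly on the high date. Even opposing errors would need to be severe, such as 50% recall on one date and 60% precision on the other. A year contributing few test animals could hide that, but all six years are in training and the sensors have similar resolution. I'd expect differences of roughly ten or twenty percent, with a collapse being unlikely and probably obvious in the overlays.

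Next I wonder about the nine-pixel divisor. A 50 cm pixel covers about 1.7 times the ground of a 38 cm pixel, so might finer images yield more animals? The networks are trained to draw a 3 × 3 mask per animal at every resolution, so the divisor matches what they output. Any remaining size effect should be small, and even the full factor of 1.7 would fall short. I just need to calculate density using actual ground area.

I conclude that visible wildebeest density really was substantially higher on one date, by roughly threefold. I'd split the existing test results by date and adjust each count by its precision divided by its recall to refine that ratio. This describes use of the area at those moments, and since herds move, it doesn't establish a change in population size.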